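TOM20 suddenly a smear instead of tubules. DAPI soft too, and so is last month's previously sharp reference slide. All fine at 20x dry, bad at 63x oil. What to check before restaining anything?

Check the 63x objective and its oil first. Your reference slide has gone soft too, so restaining won't help.

The likeliest cause is dried oil or mountant on the front lens. Blot it, then wipe gently with fresh lens tissue and the facility's approved solvent, one pass per tissue. Clean the reference coverslip too, because mixing oils can blur the image. Apply a fresh drop of the correct oil, making sure nobody has swapped in glycerol or silicone, and image it again, coverslip facing the lens.

If it's still soft, look for a bubble by removing an eyepiece and viewing the back of the objective in transmitted light, with lasers off. Wipe and re-oil if you see one. Then check for a collar that someone has turned. A correction collar should be at 0.17 mm for #1.5 coverslips, and an iris fully open. Make sure the objective is screwed home, the sprung tip isn't locked in its retracted position, and any DIC prism is out.

The deciding test is the reference slide under another oil objective, ideally on the same microscope. If that's sharp with the same oil, your 63x may be damaged or have oil inside, so hand it to the facility manager with your before and after images.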